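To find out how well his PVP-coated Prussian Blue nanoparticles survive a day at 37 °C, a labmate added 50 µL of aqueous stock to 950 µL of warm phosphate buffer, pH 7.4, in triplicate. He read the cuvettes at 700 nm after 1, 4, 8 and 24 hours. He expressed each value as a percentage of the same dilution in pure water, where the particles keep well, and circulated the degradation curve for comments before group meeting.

The denominator needs to change before this curve is shown. Prussian Blue absorbs differently in mildly acidic water and at pH 7.4. Within seconds of transfer, its peak moves to a shorter wavelength and loses around a fifth of its height. Acid reverses this, so it is not decomposition. With a step that large, completely intact particles would be plotted at about 80%.

The one-hour point is an unsafe substitute, because real loss may have begun by then. He should repeat the run:

1. Blank with particle-free buffer at 37 °C.
2. Mix the stock into prewarmed buffer and read each cuvette within a minute at 700 nm.
3. Read again over the next few minutes, extrapolating back to mixing if the decline is fast.
4. Divide each later blank-corrected value by that cuvette's starting value and multiply by 100, checking that the pH stays constant.

He should not rescale the old curve by an assumed 20%, since his formulation may have a different step. The water cuvette remains useful only as a separate stability control.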